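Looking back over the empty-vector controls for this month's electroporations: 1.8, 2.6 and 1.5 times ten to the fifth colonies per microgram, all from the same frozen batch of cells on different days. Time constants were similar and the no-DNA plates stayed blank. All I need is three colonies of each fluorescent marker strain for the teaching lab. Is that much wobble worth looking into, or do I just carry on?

Carry on. Less than twofold variation between days is normal for electroporation, and the similar time constants and blank no-DNA plates give you nothing to chase.

At those efficiencies, 10 ng of intact plasmid should give around 1,500 to 2,600 colonies in total, so even a marker plasmid that transforms tenfold worse leaves plenty. Plate a tenth of the recovery on one plate and the rest on another. Restreak four or five colonies per strain, check their fluorescence, and freeze three good ones in glycerol so they're ready for the next class too.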